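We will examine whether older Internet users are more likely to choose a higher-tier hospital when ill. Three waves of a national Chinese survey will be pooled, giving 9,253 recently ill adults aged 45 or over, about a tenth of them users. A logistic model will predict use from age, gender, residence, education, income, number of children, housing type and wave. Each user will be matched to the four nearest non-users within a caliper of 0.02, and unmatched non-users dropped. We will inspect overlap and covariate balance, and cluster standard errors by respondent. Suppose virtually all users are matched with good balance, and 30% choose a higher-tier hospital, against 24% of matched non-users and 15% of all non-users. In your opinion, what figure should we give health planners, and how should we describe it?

The suggested results offer two contrasts. Users exceed all non-users by 15 percentage points, but they exceed comparable non-users by only 6. The fall shows that much of the crude gap reflects who goes online, such as younger, richer and more urban people. Since virtually all users are matched, dropping unmatched non-users is appropriate, and the comparison describes people who resemble current users.

One concern is that another matching algorithm would select and weight non-users differently. To change the message, it would have to move the comparison rate most of the way from 24% to 30%. With about nine non-users per user, a tight caliper and good balance, reasonable methods will draw on much the same people. Shifts of roughly a point are plausible, which is less than the sampling uncertainty. With about 925 users, a rough 95% margin is 3 to 4 points either way.

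A second concern is that matching balances only what was measured. Illness severity, insurance and distance to a large hospital could still differ. Residence and income capture some of this, and explaining the whole gap would take, for example, a factor that is 30 points more common among users and raises higher-tier attendance by 20 points. That is a substantial remaining imbalance, although smaller ones could explain part of the gap. This limits causal wording without invalidating the comparison.

Planners should be given 6 percentage points, with the clustered confidence interval. A suitable description is: "Among recently ill adults aged 45 or over, 30% of Internet users chose a higher-tier hospital, compared with 24% of non-users with similar measured demographic and economic characteristics." That amounts to six more per hundred, or a quarter more in relative terms. It should be presented as an adjusted association among people like current users, without forecasting what connecting everyone else would do.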